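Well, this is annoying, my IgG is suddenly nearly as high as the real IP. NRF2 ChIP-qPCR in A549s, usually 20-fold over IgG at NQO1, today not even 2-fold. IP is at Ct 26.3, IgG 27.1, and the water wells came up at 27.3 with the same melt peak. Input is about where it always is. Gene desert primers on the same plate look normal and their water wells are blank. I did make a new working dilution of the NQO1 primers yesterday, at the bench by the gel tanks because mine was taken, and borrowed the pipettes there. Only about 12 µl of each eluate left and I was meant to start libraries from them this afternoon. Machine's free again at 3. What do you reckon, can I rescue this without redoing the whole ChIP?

Very likely, yes. Your water matches the IgG, which points to NQO1 amplicon contamination from the gel bench or pipettes, probably in yesterday's dilution.

1. Bin that dilution. Remake it at a clean bench with clean pipettes, filter tips, fresh water and fresh mix.
2. Dilute 1 µl of each eluate fivefold, saving the rest for libraries.
3. At 3, run 2 µl duplicates with input and three water wells. Expect the IP around Ct 29 to 30 if you normally load 2 µl neat.

If the water is blank and enrichment returns, start the libraries. Include another NRF2 target, such as GCLM, on that plate in case the NQO1 stock is contaminated too. Good enrichment there is enough to proceed while you reorder.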